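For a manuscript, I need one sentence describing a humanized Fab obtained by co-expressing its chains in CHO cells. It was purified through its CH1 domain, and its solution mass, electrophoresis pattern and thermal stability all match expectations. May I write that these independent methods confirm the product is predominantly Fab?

You cannot claim that yet. Some humanized heavy chains escape BiP retention and are secreted as stable, disulfide-linked homodimers, even during light-chain co-expression. Such Fd (VH-CH1) dimers mimic Fab in every check you list, so agreement among them does not establish pairing.

Acquire a non-reduced intact LC-MS spectrum and look for Fd–light, Fd–Fd and light–light. Each expected mass is the sum of its chains, including modifications, minus 2 Da per disulfide. Until then, write, "The product is consistent with Fab, Fd homodimer or a mixture of the two."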